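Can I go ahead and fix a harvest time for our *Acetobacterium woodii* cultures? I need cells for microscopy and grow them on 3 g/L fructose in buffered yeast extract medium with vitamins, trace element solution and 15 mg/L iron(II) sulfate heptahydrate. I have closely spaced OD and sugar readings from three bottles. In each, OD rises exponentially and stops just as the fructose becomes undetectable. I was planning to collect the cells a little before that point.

Yes, harvest about one doubling before the fructose runs out. Fit ln(OD) against time over the exponential stretch, calculate doubling time as ln(2)/slope, and subtract that from the mean depletion time. Keep the inoculum consistent.

Timing from sugar depletion can mislead when an acetogen depends on complex ingredients for iron, because growth may stall long before the sugar is finished. Your recipe includes over 50 µM iron plus other trace elements, and growth stays exponential to the end. Ordinary carbon exhaustion explains your curves, so keep the medium as it is.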